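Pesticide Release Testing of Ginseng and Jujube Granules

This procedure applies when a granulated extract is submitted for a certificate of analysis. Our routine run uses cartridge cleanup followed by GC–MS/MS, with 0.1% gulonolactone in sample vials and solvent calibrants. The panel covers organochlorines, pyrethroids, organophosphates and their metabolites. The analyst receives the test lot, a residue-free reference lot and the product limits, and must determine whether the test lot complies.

1. Hold any lot whose uncorrected paraoxon-methyl or fenchlorphos oxon reading exceeds roughly half the limit. Contrary to the enhancement expected of oxons, these two can read about 50% low against solvent calibrants, even with gulonolactone on both sides. Retention, ion ratio and precision checks can all still pass.

2. Check the cleanup using the reference lot, starting with C18 followed by aminopropyl eluted with ethyl acetate. Sorbent choice matters because PSA can give poor recovery of these oxons and profenofos, and bare silica holds back some polar metabolites.

3. Prepare equivalent solvent standards (A), post-cleanup spikes (B) and pre-extraction spikes (C) at levels spanning the limit. Run triplicates with and without gulonolactone. Never skip the protectant-free set, because protectant plus matrix may itself suppress the two oxons while benefiting profenofos, cyhalothrin, deltamethrin and δ-HCH. The evidence comes from limited conditions, and this step shows whether it applies to our granules.

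4. Subtract unspiked responses, then record matrix effect (B/A − 1), preparation recovery (C/B) and apparent recovery (R = C/A). These locate the fault. Change the calibration or protectant for low B/A, and change the preparation for low C/B.

5. Approve analytes individually, requiring R of 70–120% and RSD no greater than 20% under final conditions. Revalidate all of them after adding or changing a protectant, since helping one compound can harm another.

6. For failures, try a protectant-free injection, matrix-matched calibrants or standard addition. Confirm with an independent spike at the limit before requantifying held lots, because no remedy is guaranteed.

7. Record unresolved analytes as not quantifiable, and use measured/R only as an estimate. Without our own comparable data, provisionally double the two oxons in step 1. Keep that figure off certificates, since the bias may vary with matrix and at very low levels. Never double other oxons or values already compensated by matrix matching, standard addition or a labelled analogue, as this risks overstating them.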